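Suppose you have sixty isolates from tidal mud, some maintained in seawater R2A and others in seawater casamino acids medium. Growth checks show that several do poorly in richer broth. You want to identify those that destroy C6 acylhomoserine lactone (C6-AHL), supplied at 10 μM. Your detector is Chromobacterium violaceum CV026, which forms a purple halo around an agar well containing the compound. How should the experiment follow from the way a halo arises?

A halo requires both surviving signal and a responsive sensor. Its absence therefore implicates the cells only if the liquid alone would have left a halo.

Your two media can fail that condition. A day of cell-free incubation in either can erase the response, making all sixty isolates appear active. Subtracting a blank cannot help, because no color remains for a true degrader to remove. The cause is unsettled, with alkaline ring opening and sensor interference both possible, so buffering may not suffice.

The isolates need these media for growth, but the signal need never touch them. It follows that you should grow the cells first and expose them in phosphate-buffered saline (PBS), unless your medium demonstrably preserves a strong halo through a full cell-free incubation.

1. Establish that AHL incubated in PBS alone gives a strong halo.
2. Grow each isolate in its usual medium until turbid.
3. Spin 0.5 mL at 7,000 × g for 5 minutes, discard all the liquid, and wash once in PBS.
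4. Resuspend in 0.5 mL of PBS with 10 μM C6-AHL. Shake at 150 rpm and 30°C overnight, up to 24 hours, alongside cell-free PBS with and without AHL.
5. Verify a final pH below 7.5, since alkali inactivates AHL.
6. Load equal supernatant volumes into 6 mm wells in LB agar overlaid with 5 mL of 0.7% agar containing overnight CV026 diluted 1:100.
7. After 24 hours at 30°C, score diminished halos, provided the incubated AHL control is clearly purple.

Because binding also removes signal, retest hits after 15 minutes at 100°C. Persistent loss suggests adsorption or heat-stable activity. Confirm depletion by ethyl acetate extraction and liquid chromatography with mass spectrometry, where percent loss is 100 × (1 − sample signal / incubated control signal).

Negatives remain inconclusive, because pelleting discards secreted enzymes and PBS may stress salt-dependent cells.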